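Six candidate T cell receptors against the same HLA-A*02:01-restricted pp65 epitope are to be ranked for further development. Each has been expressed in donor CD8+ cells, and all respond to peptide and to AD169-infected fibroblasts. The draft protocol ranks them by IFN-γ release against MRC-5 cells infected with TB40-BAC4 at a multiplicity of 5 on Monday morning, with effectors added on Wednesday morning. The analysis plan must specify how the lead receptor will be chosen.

Cytokine release can distinguish receptors only when targets display the epitope. By 48 hours, TB40-BAC4 targets may display too little, even with IFN-γ pretreatment and without US2, US3 and US6. AD169 recognition offers little assurance, because its surplus pp65 probably outruns US11.

We will first pilot timing, dose and effectors independently, including co-culture from infection onward, which can give clear responses, although results are inconsistent between groups. Using undiluted supernatants, we will calculate (infected − uninfected) / (peptide-loaded − uninfected). Receptors will be ranked only under conditions giving signal above background.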